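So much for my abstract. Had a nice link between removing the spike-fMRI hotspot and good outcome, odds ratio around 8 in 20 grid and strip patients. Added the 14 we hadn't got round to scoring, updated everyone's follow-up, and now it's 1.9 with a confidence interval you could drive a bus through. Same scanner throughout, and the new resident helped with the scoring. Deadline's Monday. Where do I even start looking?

Start by rerunning the original 20 with their updated outcomes, then the new 14 alone, and write out the two-by-two tables. My bet is that 8 was a lucky small-sample estimate, since two or three patients can move it that far. Its confidence interval very likely included 1.9 all along.

If the effect shrinks in the original 20, look at whose outcome changed. Relapses accumulate, so use one time point for everyone, such as Engel I at 12 months.

If the new 14 pull it down, check the scoring. First rule out reversed coding or misaligned spreadsheet rows, which takes ten minutes. Then you and the resident should independently rescore all 34 if time allows, blind to outcome, with one written rule for the hotspot and what counts as removed. Include the originals, because knowing the outcomes could have flattered those.

If you agree, ask why those 14 were left until last. They may have fewer spikes, weaker maps or poorer postoperative scans. Check their overlays, since brain shift under grids can move a peak across the resection margin. Patients with the hotspot spared but a weaker cluster removed may also do well, diluting the association. That may not hold everywhere, so tabulate them separately in each batch as an exploratory check.

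If nothing turns up, submit all 34 with the counts, odds ratio and exact confidence interval, and call the association inconclusive. Peak-to-cavity distance makes a useful exploratory addition, as it keeps information that a yes or no discards. You still have an abstract for Monday.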